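If I worked on mouse glia, I would assume that the astrocyte driver Aldh1l1-CreERT2 left tongue nerves alone. Apparently I would be wrong. Their Schwann cells contain Aldh1l1 too, and the driver can lower a targeted protein in the very nerves I might have chosen as a control.

My worm reading runs along similar lines. The rab-3 promoter is meant to restrict gene silencing to neurons, but can turn on in the intestine of older adults, leaving the source of a lifespan effect uncertain. Each tool was named before all the relevant places or ages had been examined.

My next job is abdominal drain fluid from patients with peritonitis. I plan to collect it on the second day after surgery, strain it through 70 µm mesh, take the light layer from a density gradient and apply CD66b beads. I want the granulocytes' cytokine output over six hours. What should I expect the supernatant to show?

I am carrying a one-marker definition into both a new place, like the tongue, and a new state, like the old worm. Any unexpected bearer of that marker will contribute under the granulocytes' name. Monocytes are strong cytokine producers, so even a few could make my estimate too high.

The genetic examples can't say whether these monocytes bind the beads. The closer evidence is from sepsis blood, where CD66b selection of mononuclear cells can bring down CD66b-low CD14⁺CD15⁻ monocytic cells with the CD66b-high granulocytic ones, without lowering CD66b purity. For drain fluid, mixed output remains a suspicion.

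CD14 therefore goes into every panel, before and after selection. I will plot it against CD66b on live singlets, with monocytes included and fluorescence-minus-one controls. If both populations appear, I will sort CD66b-high CD14⁻ cells for the cultures.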